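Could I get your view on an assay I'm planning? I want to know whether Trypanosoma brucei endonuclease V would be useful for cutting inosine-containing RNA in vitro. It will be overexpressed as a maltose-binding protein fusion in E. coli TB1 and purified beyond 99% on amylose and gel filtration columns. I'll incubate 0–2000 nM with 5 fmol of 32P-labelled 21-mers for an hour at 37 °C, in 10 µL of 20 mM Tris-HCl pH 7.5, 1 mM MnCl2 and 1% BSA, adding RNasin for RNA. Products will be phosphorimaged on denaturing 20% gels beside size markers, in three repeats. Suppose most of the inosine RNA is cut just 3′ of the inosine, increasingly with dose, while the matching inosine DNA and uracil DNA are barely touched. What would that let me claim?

Endonuclease V enzymes recognise hypoxanthine and use a divalent metal to cut the backbone, normally at the second phosphodiester bond 3′ of the inosine. A labelled 21-mer therefore gives one product of predictable length, whereas general ribonuclease activity tends to give several bands or a smear.

Your substrate is only 0.5 nM, so even a 1% impurity at the top dose, roughly 20 nM, could exceed it. The contaminant that could mimic this cut is E. coli's own endonuclease V. However, that enzyme readily cleaves inosine DNA, so if enough were present to cut most of your RNA, the matching DNA would be cut too. Its survival argues strongly against that explanation. Ordinary ribonucleases would not be expected to single out the inosine position, and your zero-enzyme lane covers the BSA and buffer.

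You could claim that recombinant T. brucei endonuclease V cleaves inosine-containing RNA just 3′ of the inosine, in a dose-dependent manner, and strongly prefers it to the corresponding inosine or uracil DNA under these conditions. That makes it a usable in vitro reagent for cutting this kind of substrate. Quote the concentration needed for half cleavage in one hour with 1 mM manganese, since these reactions run with enzyme in excess and that figure tells others how much to add.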